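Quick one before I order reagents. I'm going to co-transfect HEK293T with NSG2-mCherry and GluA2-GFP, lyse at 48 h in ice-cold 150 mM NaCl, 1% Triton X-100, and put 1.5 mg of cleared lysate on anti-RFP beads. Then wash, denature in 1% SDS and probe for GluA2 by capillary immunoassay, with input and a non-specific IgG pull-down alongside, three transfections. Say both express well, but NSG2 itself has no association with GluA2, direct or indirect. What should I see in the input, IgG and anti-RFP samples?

If I follow a GluA2-GFP molecule, it spends the two days folding and assembling in the ER, with some reaching the surface and endosomes. It may pass NSG2-mCherry in those membranes, but by assumption nothing holds them together. At lysis, cold Triton dissolves its bilayer within minutes, leaving it in a belt of detergent. It stays in the supernatant during clearing, bumps against the beads during incubation, and is diluted away with each wash.

Could its GFP catch hold of mCherry during that wait? The pair would need to bind tightly enough to survive several washes. GFP can dimerise weakly with itself, but mCherry is an engineered monomer from a distantly related coral protein, with no appreciable affinity for GFP. Standard anti-RFP reagents don't recognise GFP either, so I wouldn't expect the tags to bring it down.

Could it instead remain trapped beside NSG2 in a scrap of undissolved membrane or an aggregate? That would put it on the anti-RFP beads and escape the IgG control. However, 1% Triton in an ordinary lysis volume is a large detergent excess, HEK cells have no postsynaptic density to anchor it, and clearing removes large debris. I'd expect only traces to travel this way. By the time SDS unfolds what remains on the beads, nearly all the receptor has gone with the flow-through and washes.

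So I expect a strong GluA2-GFP peak in the input, nominally around 130 kDa, although glycosylated membrane proteins can run higher in capillaries. The IgG sample should be blank or show a faint background peak, and the anti-RFP sample should look much the same, with no meaningful GluA2 enrichment. Probing that eluate for mCherry should show plenty of NSG2-mCherry, confirming that the capture worked. I'd order the reagents as planned.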